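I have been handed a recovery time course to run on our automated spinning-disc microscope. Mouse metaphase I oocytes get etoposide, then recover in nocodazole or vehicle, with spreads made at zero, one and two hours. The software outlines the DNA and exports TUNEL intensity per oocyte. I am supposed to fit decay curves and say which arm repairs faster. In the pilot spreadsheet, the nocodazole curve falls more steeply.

A slope only measures repair if breaks stay equally detectable over time, and I doubt they do. Damaged bivalents left without microtubules become disorganised, and TUNEL can sink below the vehicle value while substantial damage remains. Poor enzyme access is the inferred cause, and no microscope can record label that was never added. Faster repair would also be odd, given that microtubules bring CIP2A–MDC1–TOPBP1 from the poles to the chromosomes.

I can't lean on a bright zero-hour sample or on tidy nocodazole-only spreads. Neither has recovered from damage without a spindle. The later nocodazole samples are the ones to validate.

First, I'll collect undamaged, freshly damaged and recovered oocytes in both arms, setting some aside for comets at every time.

Second, before fitting anything, I'll open the images and score the fractions of cruciform bivalents and of normal SMC3 and SMC4 axes. Wherever the arms differ in structure, I won't trust their intensity difference.

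Third, I'll run alkaline comets, where lysis makes enzyme access irrelevant. They also pick up single-strand lesions, so I'll need neutral comets for any statement about double-strand breaks specifically.

Fourth, I'll compute (recovered − undamaged)/(freshly damaged − undamaged) for each assay, replicate and recovery time. This decides the matter. Nocodazole counts as improving repair only if the comets agree. Weak TUNEL with lingering tails and misshapen bivalents means undetected damage, and there is no established factor for correcting the curve.

Fifth, I'll measure the chromosome-to-pole ratio of phosphorylated MDC1, expecting nocodazole to blunt its rise after damage. A taxol arm will give me a contrast, since stabilised microtubules reduce the structural disruption.

For now I can only inspect the pilot spreads. If they are disorganised, I'll report that the signal is lower, that this probably reflects reduced labelling, and that TUNEL alone establishes neither faster nor slower repair.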